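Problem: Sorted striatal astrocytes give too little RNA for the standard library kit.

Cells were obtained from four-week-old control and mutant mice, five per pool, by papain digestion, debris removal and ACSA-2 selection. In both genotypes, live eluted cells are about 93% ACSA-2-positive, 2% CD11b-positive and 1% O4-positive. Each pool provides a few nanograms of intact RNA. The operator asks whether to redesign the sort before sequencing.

Solution: Keep the sort and use an ultra-low-input library kit. Juvenile preparations need redesigning when O4-positive oligodendroglia accompany the astrocytes in quantity, sometimes making up a third of the eluate. The remedy then is anti-O4 depletion ahead of ACSA-2 labelling. Here those cells are already rare in both genotypes, so another column would mainly sacrifice scarce material. Small RNA yields are normal for striatum, even after pooling. Build all libraries from equal input with the same number of amplification cycles, and compare the genotypes as planned.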